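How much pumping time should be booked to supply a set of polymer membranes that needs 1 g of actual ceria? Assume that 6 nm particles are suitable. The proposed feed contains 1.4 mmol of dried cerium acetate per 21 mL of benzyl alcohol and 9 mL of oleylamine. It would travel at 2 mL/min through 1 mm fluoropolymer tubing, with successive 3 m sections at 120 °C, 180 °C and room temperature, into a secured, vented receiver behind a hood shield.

The natural first move is to divide the target mass by a production rate. That assumes uninterrupted flow, and this feed clogs the tube when pumped alone. Add water at 1.5 mL/min through an unheated T-fitting before the hot sections. The water boils, and the line stays open.

You can then expect around 16 mg of washed, dried powder per minute, of which about 13 mg is ceria. Book roughly 90 minutes with water running, prepare 180 mL of feed for a modest margin, and weigh out the membrane portions using the ceria fraction found by thermogravimetry.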